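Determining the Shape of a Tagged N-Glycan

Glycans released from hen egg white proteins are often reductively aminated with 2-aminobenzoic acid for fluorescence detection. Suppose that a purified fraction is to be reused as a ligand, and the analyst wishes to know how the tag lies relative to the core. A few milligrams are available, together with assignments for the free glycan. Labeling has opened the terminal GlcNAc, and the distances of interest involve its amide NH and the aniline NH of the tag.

Success depends chiefly on searching far enough into alkaline solution. Generic exchange rates favor pH 7.5 to 8 and predict loss of the amide above 9. In this type of linker, however, the best balance can lie 1.5 to 2 units higher. The likely reason is that protonation drives aniline exchange even in weak base, whereas the sugar amide is unexpectedly resistant to hydroxide. Treat pH 9.4 as the first candidate. It derives from just one hyaluronan compound and must be checked for an N-glycan.

Calculation is no substitute. With kA as the aniline's acid-catalyzed constant and kB as the amide's base-catalyzed constant, the rates are equal at pH = [pKw + log10(kA/kB)]/2. An order of magnitude of error in each can displace the result by a full unit.

1. Make up the glycan in 95% H2O and 5% D2O.
2. At the planned NOESY temperature, acquire 1D spectra between pH 6 and about 10, sampling densely beyond 8.5. Lower the temperature if the peaks are barely usable.
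3. Monitor the two linker protons themselves, since other amides are unreliable proxies. An exchange rate k broadens a line by roughly k/π Hz. Run the NOESY where the poorer signal is strongest.
4. Obtain proton and carbon assignments at the selected pH and at pH 6. Agreement supports one structure across the interval, while marked disagreement may restrict the result to alkaline solution.
5. Adopt known conformations for residues whose shifts match the free glycan. Determine the opened residue from its own NOEs and three-bond couplings, using an ensemble to represent its flexibility.
6. Measure NH shifts against temperature. A shallow slope for the aniline, around 2 to 3 ppb/K in magnitude, suggests hydrogen bonding to the ortho carboxylate.

Repeat the screen for other tags, especially the 3- and 4-amino isomers, which lack that hydrogen bond. Keep free reducing glycans out of these alkaline conditions, where they may epimerize or degrade.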